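A dish of fluorescent cells grows dimmer after a prime editor is sent to write a stop signal into the fluorescence gene. Is all that dimming editing? Probably not, because a version that nicks the DNA but cannot write can also lower the protein. Nobody knows why, and an untargeted control misses it.

Now picture stem cuttings swirling in a flask with a drug that doubles chromosomes. Doubled shoots can also emerge from flasks holding just medium and solvent, perhaps because the handling is stressful. In dish and flask alike, we intend one action, deliver a whole package, and are tempted to thank the action for everything.

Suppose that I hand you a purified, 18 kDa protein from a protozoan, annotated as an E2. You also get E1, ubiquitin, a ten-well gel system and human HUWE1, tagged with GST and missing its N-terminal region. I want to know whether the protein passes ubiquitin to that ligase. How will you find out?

You will be adding a package too, and simply leaving it out would lump all its effects together. Carrying ubiquitin is our writing step, or our drug. Being a protein alongside the ligase is our nicking, or our swirling. Confuse them and you may announce an activity that doesn't exist. We have little evidence on how widely this happens, but this particular ligase can give a smear with an E2 variant that cannot be charged.

So a clean no-E2 lane won't prove transfer. Show me charging first: 300 nM E1, 2.5 µM E2, 20 µM ubiquitin and 5 mM ATP, with magnesium, for up to ten minutes at room temperature. Look for a band near 26.5 kDa that reduction destroys. Then change the catalytic cysteine to alanine, confirm that the mutant folds and won't charge, and run equal amounts of both forms with ligase. Tell me it transfers only if it charges and the smear depends on that cysteine.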